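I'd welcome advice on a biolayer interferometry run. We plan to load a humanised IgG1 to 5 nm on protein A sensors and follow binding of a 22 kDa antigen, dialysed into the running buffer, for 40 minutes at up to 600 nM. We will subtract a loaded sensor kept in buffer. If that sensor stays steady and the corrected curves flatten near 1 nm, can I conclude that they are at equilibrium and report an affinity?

Most people would ask about buffer mismatch, but your dialysis takes care of that. I would look at the reversibly held layer, whose stability you check in one liquid and rely on in another. An attachment that survives preparation can give way under a new exposure, leaving you measuring a changed surface. On printed gene-delivery arrays, for instance, rinsing can increase contamination between spots, possibly by shifting vector or loosely attached cells.

Your layer is the antibody, and the new exposure is antigen. Unlike a rinse, it acts selectively: some antibodies leave protein A faster once they have bound it. Your reference never meets antigen, so its steadiness cannot reassure you. Losing a tenth of your load would remove 0.5 nm, half your expected signal. A flat curve could therefore be binding offset by shedding, with a depressed plateau and probably an inflated observed rate.

So you could not yet claim equilibrium. Load sensors equally and dip them into 600 nM antigen, an unrelated protein and buffer, and also test antigen on an unrelated antibody. Record for up to two hours and inspect the raw traces. Falling faster than the reference, only with the matching pair, indicates release, even if the trace stays above it. In that case, measure with the antibody coupled covalently to amine-reactive sensors. Otherwise, confirm that covalent coupling gives matching shapes and constants before reporting the capture value.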